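Evidence that a system meets one requirement will overstate success whenever its function has further requirements.

A mouse protein made resistant to cleavage by replacing two adjacent basic residues can be normally abundant, correctly located and properly paired. Yet the animals may resemble those lacking it altogether, possibly because its structure is damaged or because some necessary cleavage is blocked too completely.

Likewise, Pseudomonas colonies that clear milk agar are commonly counted as contributors to communal protein digestion. Clearing mainly reflects one enzyme, however, and growth on milk protein takes a second. Mutants lacking the regulator RpoS make normal halos while depending on their neighbours for that other enzyme.

The mechanisms differ, but each test omits the requirement that fails.

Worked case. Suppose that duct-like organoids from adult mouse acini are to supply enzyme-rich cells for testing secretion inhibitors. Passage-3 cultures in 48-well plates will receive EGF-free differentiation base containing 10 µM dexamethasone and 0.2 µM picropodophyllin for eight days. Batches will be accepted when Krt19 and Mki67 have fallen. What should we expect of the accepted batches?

The acceptance test again stops short of the function wanted, so it will admit incomplete successes. Reduced ductal and proliferation markers correspond to the well-placed protein and the halo. Enzyme production corresponds to the healthy mouse and to unaided growth. Expect batches that pass but are less mature than they seem, which could leave little secretion to inhibit.

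Why they fall short cannot be deduced from mice or microbes. It is an unexplained property of these cultures that dexamethasone and picropodophyllin initiate acinar redifferentiation but restrain its later stage. Continuous exposure lowers Krt19 and Mki67 while blunting the rise in Amylase and Cpa1.

Supply both drugs on days 0 and 2 only. On days 4 and 6, replace all the medium with base lacking both. Accept batches on day-8 Amylase and Cpa1, and confirm that ceruletide releases amylase before testing any inhibitor.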